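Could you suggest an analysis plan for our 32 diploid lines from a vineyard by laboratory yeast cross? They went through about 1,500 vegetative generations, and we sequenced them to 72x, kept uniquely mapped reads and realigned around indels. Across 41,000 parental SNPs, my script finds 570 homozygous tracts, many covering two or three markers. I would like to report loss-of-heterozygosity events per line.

First, recount using only tracts with ten or more SNPs before merging. Despite your careful processing, adjacent markers can share errors that make a heterozygous diploid appear homozygous. Your smallest tracts are the most suspect, so withhold everything under ten unless spores or Sanger sequencing confirm it.

Then sporulate several of these lines and sequence one full tetrad apiece, since ten has not been widely validated. Reject tracts that fail to segregate 4:0, sort the outcomes by marker count, and set the minimum just above the largest rejected tract. Apply it to all 32 lines, describing the totals as conservative.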